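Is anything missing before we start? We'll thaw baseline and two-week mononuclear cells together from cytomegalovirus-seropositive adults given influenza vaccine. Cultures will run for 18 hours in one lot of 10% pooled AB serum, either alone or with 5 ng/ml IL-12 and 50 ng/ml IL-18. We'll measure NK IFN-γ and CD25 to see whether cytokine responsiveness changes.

With a supplement drawn from immune people, I always ask whether it could generate the signal and obscure a change between visits. In influenza antigen cultures, pooled IgG can support CD107a and CD25 so that both barely change with vaccination. Those experiments need paired plasma for antibody effects, and IFN-γ with intact and depleted serum for cellular ones.

But that IgG has to bind influenza antigen to form the complexes that trigger NK cells, and your wells contain none. You are stimulating directly with cytokines, so there is no reason to deplete the serum. This is also the condition in which seropositive donors' enhancement tends to appear.

Results vary among labs, so let your paired comparison check whether it appears in your donors. Go ahead with intact serum, subtract the medium-only values, and compare each donor's visits.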